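Anyone delivering a signalling protein on lipid nanodisks would assume that the empty disks do nothing. From my reading, they can increase mouse blood progenitor numbers in culture by themselves, and nobody knows why. Comparing loaded disks with buffer therefore flatters the cargo. My note is that a means of delivery is also a treatment.

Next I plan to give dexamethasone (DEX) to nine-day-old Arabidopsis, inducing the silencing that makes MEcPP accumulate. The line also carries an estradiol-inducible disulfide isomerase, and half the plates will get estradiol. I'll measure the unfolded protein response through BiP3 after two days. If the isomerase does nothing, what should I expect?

It is tempting to predict equal BiP3. But the isomerase is my cargo, estradiol is my disk, and DEX alone is merely buffer. The disks can't tell me which way the bias runs. That is a separate fact, on slender evidence: estradiol can suppress MEcPP-driven BiP3 induction without any estradiol-inducible construct, leaving silencing and MEcPP untouched. I should expect some fall even from an idle isomerase, and could mistake it for relief.

I'll therefore spend my other two groups on the parental line, given DEX with and without estradiol, and postpone unstressed baselines. All four will share doses and timing. Similar log2 drops in both lines would point to estradiol, and only a difference between the drops would implicate the construct.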